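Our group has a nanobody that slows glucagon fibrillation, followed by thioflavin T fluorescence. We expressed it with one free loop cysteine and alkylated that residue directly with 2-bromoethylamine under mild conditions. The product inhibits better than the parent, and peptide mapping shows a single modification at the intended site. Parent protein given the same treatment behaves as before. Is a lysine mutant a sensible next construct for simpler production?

Yes, and the reasoning follows from tracing the alpha carbon through the synthesis.

A modified protein's measured activity reflects every species in the tube. If contributions add, it equals the L fraction times the L activity plus the D fraction times the D activity. When a side chain is installed by thiol addition to dehydroalanine, the alpha carbon first becomes planar, and both terms can matter. A gain may then be unavailable to an encoded residue, which is always L.

Here the cysteine was alkylated directly. The new bond forms at sulfur, and the alpha carbon keeps its configuration. The D fraction is zero, so the observed activity belongs to an L residue with lysine's charge and nearly its length. The unchanged behavior of the treated parent also argues against an effect of handling.

Go ahead and encode lysine. Express and purify the mutant, confirm its mass, and run the usual dose response beside the parent and alkylated protein. Replacing sulfur with a methylene group slightly changes geometry and basicity, and that routine assay will show whether it matters.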